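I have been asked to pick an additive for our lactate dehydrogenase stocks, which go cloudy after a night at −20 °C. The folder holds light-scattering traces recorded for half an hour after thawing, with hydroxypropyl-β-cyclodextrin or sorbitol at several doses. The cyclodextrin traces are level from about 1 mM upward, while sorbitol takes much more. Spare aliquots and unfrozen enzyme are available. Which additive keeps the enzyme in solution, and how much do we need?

First I need to centrifuge thawed aliquots and calculate the precipitated fraction, 1 − A/A₀, from supernatant absorbance A and never-frozen absorbance A₀. Freezing does its damage before recording starts, so a level trace could just mean that existing aggregates have stopped growing. Low doses do help some proteins, but 1 mM might be rescuing almost nothing here. I will run both additives from well below 1 mM to tens or hundreds of millimolar and choose the dose where loss reaches zero. Sorbitol could come out ahead despite its traces.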